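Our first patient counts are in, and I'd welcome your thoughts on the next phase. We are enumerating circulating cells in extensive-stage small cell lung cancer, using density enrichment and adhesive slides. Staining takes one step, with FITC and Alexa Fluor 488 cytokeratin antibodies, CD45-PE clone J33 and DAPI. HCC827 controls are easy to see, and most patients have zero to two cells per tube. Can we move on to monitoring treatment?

Hold off, because those counts may be far too low. Direct conjugates can miss nine out of ten weakly expressing cells while performing well on a bright control. Broad isoform recognition does not solve the lack of signal, so add an amplifying secondary.

First replace J33 with the IgG2a clone 5B1. J33 shares the IgG1 subclass of your new primaries and would draw the secondary onto leukocytes.

Your staining buffer is PBS, 1% BSA, 0.05% Tween 20 and Fc block, used at room temperature. Give fixed, permeabilised slides 30 minutes in unlabelled AE1, AE3 and CK3-6H5, initially at 5 µg/mL. After three washes, give them 20 minutes in 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, roughly 1:11 5B1-PE and 0.5 µg/mL DAPI. Wash three more times and score nucleated cells with cytokeratin and no CD45.

This protocol rests on a few lines and one platform, so validate it locally. Reset thresholds using a dim line, donor-only slides and slides without cytokeratin primaries. Spike about 10, 100 and 1,000 cells in replicate, checking recovery and linearity. Counting before staining will separate physical losses from faint signal.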